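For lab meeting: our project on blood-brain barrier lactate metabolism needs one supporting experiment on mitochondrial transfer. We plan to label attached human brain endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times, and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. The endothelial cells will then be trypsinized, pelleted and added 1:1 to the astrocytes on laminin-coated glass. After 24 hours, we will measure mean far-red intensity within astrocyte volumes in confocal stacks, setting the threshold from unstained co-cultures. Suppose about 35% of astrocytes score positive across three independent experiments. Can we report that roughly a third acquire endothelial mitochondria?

We are treating far-red signal as a marker of endothelial mitochondria, so we need the dye to stay with the organelles it first labeled. MitoTracker was designed to show mitochondria within a stained cell, where a little escaping dye hardly matters. Here we put that cell beside an unstained one for 24 hours. The dye is membrane-permeant and accumulates in polarized mitochondria, and although some binds covalently to thiols, the remainder can leave and be concentrated by the astrocytes' own mitochondria.

Do our washes deal with that? Three rinses, an hour in fresh medium and pelleting should remove most extracellular dye, so simple carryover is a minor concern. But they do not reliably empty the intracellular reservoir, which then has a whole day to redistribute at a 1:1 cell ratio.

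Next we look at the measurement. Confocal stacks and a GFP mask help exclude endothelial cells lying above or below an astrocyte, and unstained co-cultures account for autofluorescence. However, those controls contain no dye, so leaked dye crosses our threshold just as transferred mitochondria would. Even mitochondrial-looking puncta would fit both explanations, and three experiments would reproduce leakage as faithfully as transfer. A conditioned-medium control could expose leakage, but a negative result would not exclude dye passing between cells in close contact.

We could therefore get 35% positive astrocytes with substantial organelle transfer or with none, and the risk of dye redistribution is too high to report that a third acquire mitochondria. Since we need only one supporting experiment, we should spend it on endothelial cells expressing a mitochondrially targeted red fluorescent protein, scoring astrocytes that contain red mitochondria fully enclosed within the GFP volume.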